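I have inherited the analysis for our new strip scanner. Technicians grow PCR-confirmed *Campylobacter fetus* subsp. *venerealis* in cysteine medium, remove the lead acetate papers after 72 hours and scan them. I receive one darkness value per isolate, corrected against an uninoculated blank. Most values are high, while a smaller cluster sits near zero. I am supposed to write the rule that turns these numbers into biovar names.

Each value reflects the lead sulfide formed from whatever H₂S reached the paper before its removal. A value near zero can therefore come from biovar venerealis, which produces none from cysteine, or from an intermedius isolate that has not yet produced enough. By eye, about a fifth of intermedius isolates are negative at 72 hours, and I cannot assume that any threshold will separate papers with no stain.

My rule needs a second time point. Clear blackening at 72 hours will return intermedius, and everything else will return pending. Pale papers must stay with their cultures and the blank, sealed and microaerobic at 37 °C, for scanning on day five. That should recover most of the missed producers.

Papers that are still pale will trigger L-cysteine transporter PCR, with 714 bp returning intermedius and 310 bp returning venerealis. Without PCR, the output will say presumptive venerealis and give the incubation time.

The five-day endpoint has only modest evidence behind it, so I will compare our calls at both times with PCR before releasing the script.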